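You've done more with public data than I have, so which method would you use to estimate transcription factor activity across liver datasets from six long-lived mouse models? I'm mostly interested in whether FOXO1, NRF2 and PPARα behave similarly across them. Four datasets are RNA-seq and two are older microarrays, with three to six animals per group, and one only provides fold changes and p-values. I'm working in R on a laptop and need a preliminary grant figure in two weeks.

I'd use decoupleR's univariate linear model with the mouse CollecTRI network. It needs only one statistic per gene, so it handles all six datasets, and it runs in seconds on a laptop.

1. Analyse each study against its own controls, using limma for arrays and limma-voom for RNA-seq, and keep the moderated t statistics. Separate the sexes where possible, and don't merge expression matrices, because study and model are confounded.
2. For the summary-only dataset, calculate signed z scores as `sign(logFC) * qnorm(p/2, lower.tail = FALSE)`, using unadjusted p-values and replacing any zeros with a tiny number. If it lists only significant genes, show it separately.
3. Map everything to current mouse symbols, keep one probe per gene, and restrict to genes measured across studies, without filtering by significance.
4. Fetch the network with `get_collectri(organism = "mouse", split_complexes = FALSE)` and save a copy straight away, as the server can be unavailable. Run `run_ulm` with `minsize = 10`. Your factors are Foxo1, Nfe2l2 and Ppara.
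5. Plot a heatmap of factors by model, marking adjusted significance. Emphasise direction and each factor's rank within its study, since score sizes also depend on power and platform.

Before trusting the figure, look at familiar targets: Igfbp1, G6pc and Pck1 for FOXO1, Nqo1, Gclc and Gsta1 for NRF2, and Cyp4a10, Cyp4a14 and Acox1 for PPARα. Check how the animals were fed before collection, because fasting strongly activates FOXO1 and PPARα and can mimic a shared longevity signature. FOXO family members also share targets, so describe that result as inferred FOXO activity.

As a cross-check, run VIPER with DoRothEA confidence levels A to C. If a regulon looks poorly suited to liver, fgsea with targets from a liver knockout or agonist study is a better test. I'd skip building your own network, as these groups are far too small. Allow the first week for metadata and differential expression, which will be most of the work.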